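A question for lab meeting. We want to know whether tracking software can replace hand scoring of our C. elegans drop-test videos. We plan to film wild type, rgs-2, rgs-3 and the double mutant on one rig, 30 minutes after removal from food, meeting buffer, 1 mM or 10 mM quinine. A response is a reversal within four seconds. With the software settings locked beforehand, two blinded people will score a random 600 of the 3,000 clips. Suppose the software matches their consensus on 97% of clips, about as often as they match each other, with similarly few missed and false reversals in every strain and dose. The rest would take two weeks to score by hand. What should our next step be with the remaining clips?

The 600 clips are a random fifth of the collection, the scorers are blinded, and the software settings were fixed beforehand. The 97% agreement should therefore carry over to the other 2,400 clips, with sampling uncertainty of about one and a half percentage points. It also sits about where the two people stand relative to each other.

High overall agreement could mislead if nearly every clip had the same outcome, because software could score well by guessing the common answer. Here, however, both missed and false reversals are few, across buffer and both quinine doses.

A more serious worry would be that the mutants move differently, so that slow or shallow reversals escape detection and imitate a sensory defect. That would appear as extra misses in particular strains, and the errors are similarly low throughout. With about fifty clips in each of twelve conditions, a small uneven bias cannot be excluded, but nothing points to one, and it would matter mainly for differences of a few points.

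Overfitting is not a reasonable concern with locked settings. Changes in lighting or focus are also unlikely to be hiding in the remainder, since the sample was drawn from the same recordings on the same rig. The humans might share some mistakes, but the question is whether software can replace them, and two more weeks of their scoring would retain those mistakes. I would expect around seventy disagreements among the remaining clips, many probably borderline cases on which people would also split.

The next step is to run the software on the remaining 2,400 clips with the settings unchanged, and skip further hand scoring. I would use its calls for all 3,000 so that one method underlies the analysis, and report the validation results by strain and dose. I am confident this is sound for these strains, on this rig and under these assay conditions.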